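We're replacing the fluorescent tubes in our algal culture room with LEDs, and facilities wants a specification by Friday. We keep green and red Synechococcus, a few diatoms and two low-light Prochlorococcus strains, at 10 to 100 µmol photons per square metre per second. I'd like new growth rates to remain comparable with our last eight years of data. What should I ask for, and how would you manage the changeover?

Ask for dimmable, broad-spectrum white LEDs matched as closely as possible to your present tubes, and keep one fluorescent bay for a side-by-side comparison. No white LED reproduces a fluorescent spectrum, so equal photon flux won't guarantee equal growth.

For Friday, specify your tubes' colour temperature (about 4000 K for cool white), a colour rendering index of at least 90, and a supplied spectrum from 350 to 750 nm. Each shelf should dim independently from about 10 to 150 µmol photons per square metre per second at culture height, with uniformity within 10%. Request flicker-free, constant-current dimming rather than pulse-width modulation, timers that recover after power cuts, and complete darkness when off. Fixtures should be splash resistant and come from one batch, including spares, with drivers mounted outside the room to limit heat. Make the order conditional on testing a sample.

Before anything is removed, record spectra, irradiance and in-flask temperature at each position. Borrow a spectroradiometer, because PAR meters can respond differently to the two sources. White LEDs typically peak near 450 nm and dip around 480 nm, which matters for low-light Prochlorococcus and phycourobilin-rich Synechococcus. Red strains may also miss the tubes' strong 545 nm band, while green strains depend more on output near 620 nm.

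Run both Prochlorococcus, a green and a red Synechococcus, and a diatom under both sources, in at least triplicate, at the low and high ends of their usual irradiances. Keep the medium, vessels, photoperiod and liquid temperature identical. Allow about ten generations for acclimation, then measure growth over three transfers. Check with cell counts, since fluorescence per cell may shift.

Decide beforehand what counts as equivalent, for example within 10%, guided by your historical scatter. If a strain differs, adjust its irradiance or document a correction for that strain and light level. Allow two to three months, then convert shelf by shelf, moving Prochlorococcus last and keeping backups under the old tubes.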